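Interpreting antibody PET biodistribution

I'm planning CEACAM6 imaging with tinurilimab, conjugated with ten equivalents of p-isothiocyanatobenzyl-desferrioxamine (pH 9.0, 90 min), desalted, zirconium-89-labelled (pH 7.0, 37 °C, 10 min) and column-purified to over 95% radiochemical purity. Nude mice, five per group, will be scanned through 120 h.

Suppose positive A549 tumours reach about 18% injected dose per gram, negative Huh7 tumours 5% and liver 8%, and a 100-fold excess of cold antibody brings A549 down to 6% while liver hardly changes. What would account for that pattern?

The scanner follows zirconium, so it is worth tracing where the metal could part company with functional antibody. Conjugation at pH 9 could damage or aggregate some protein, and aggregates would pass through a desalting column and count as radiochemically pure. They would mostly end up in liver and spleen, while zirconium released after injection would favour bone. Ten equivalents usually leaves only a few chelators per antibody, however, and 8% in liver is ordinary for a labelled IgG. Neither route would create blockable uptake in just one tumour type.

Intact tracer then circulates and leaks into tumours whether or not they carry antigen. Could A549 simply be leakier or hold more blood? That difference would need to be more than threefold, and it should survive competition. Instead, blocked A549 falls to within a point of Huh7. Cold antibody could mimic this by cutting blood exposure by roughly two thirds, but a 100-fold excess over a typical tracer dose is well short of saturating FcRn recycling, and the steady liver signal also argues against such a shift. Heart activity in your scans will show this directly.

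Finally, antibody that is internalised gets degraded, leaving its zirconium inside the cell. Late images therefore record cumulative delivery as well as antibody still bound, which limits conversion to receptor numbers but leaves the specificity argument intact.

Your pattern is best explained by saturable, CEACAM6-specific binding in A549. Roughly 12 of the 18 percentage points are displaceable, and the remaining 5 to 6 largely reflect blood and passive retention, as in Huh7. The liver signal comes from its blood content and normal IgG catabolism with trapped zirconium. Mice have no CEACAM6 orthologue, so there is no hepatic target to block, which also means that this experiment won't predict uptake in normal human tissues expressing the antigen.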